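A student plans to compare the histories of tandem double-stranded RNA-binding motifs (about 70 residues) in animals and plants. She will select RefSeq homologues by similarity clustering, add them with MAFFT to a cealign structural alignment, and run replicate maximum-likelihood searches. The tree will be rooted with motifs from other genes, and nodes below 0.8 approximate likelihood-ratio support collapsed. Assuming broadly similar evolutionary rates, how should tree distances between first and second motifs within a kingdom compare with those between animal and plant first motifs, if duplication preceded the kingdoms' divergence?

A motif of about 70 residues offers few alignment columns, and after such ancient divergence some of them could be aligned in more than one way. It is reasonable to ask whether the alignment could dictate the apparent order of duplication and speciation.

For that to happen, errors would have to be extensive and systematic enough to make motifs group by kingdom when they truly group by position, or the reverse. Here the alignment is anchored on superimposed structures, and the dsRNA-binding motif has a conserved α-β-β-β-α fold that fixes the register of most of the sequence. Ambiguity is concentrated in a few loops and the ends, and all groups are aligned to the same framework. It may shift branch lengths and weak nodes, but there is no particular reason to expect it to reverse the overall pattern. Collapsing poorly supported nodes also limits overinterpretation of such short sequences.

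The prediction then follows from the order of events. If duplication came first, the common ancestor of animals and plants already carried both motifs. Animal and plant first motifs are orthologous, and the path between them runs back only to the kingdom split. First and second motifs within a kingdom are paralogous, and their path runs back to the earlier duplication. At a similar rate r, the expected distances are about 2r times the age of the split and 2r times the age of the duplication, respectively.

Distances between first and second motifs within a kingdom should therefore be greater than those between animal and plant first motifs, with a larger gap the longer the duplication preceded the split. The rooted tree should show a first-motif clade and a second-motif clade, each containing both animal and plant sequences.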